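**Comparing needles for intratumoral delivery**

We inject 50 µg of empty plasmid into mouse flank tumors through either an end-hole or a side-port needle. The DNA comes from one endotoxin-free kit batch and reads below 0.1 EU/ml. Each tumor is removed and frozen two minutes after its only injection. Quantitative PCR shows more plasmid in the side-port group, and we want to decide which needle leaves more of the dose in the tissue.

Differences like this arise because fluid escapes along the needle track or through the tumor surface. Kit-purified plasmid poses a separate problem when repeated doses are followed by growth measurements: bacterial material undetected by endotoxin testing may slow the tumor, making Triton X-114 extraction advisable. Two minutes is too short for such an immune response to affect retention, so use the batch as it is.

1. Confirm that injection volume, speed, and depth were matched, because each influences leakage.
2. Homogenize the whole tumor. This matters most, since plasmid spreads unevenly and a fragment can badly misrepresent the total.
3. Add a known amount of unrelated DNA before isolation, so that you can correct for losses and PCR inhibition.
4. Read copy numbers from a plasmid standard curve and scale to the whole sample, so that tumors are comparable.
5. Divide corrected copies by injected copies to obtain the retained fraction.
6. Compare needles with each mouse as one observation, because replicate wells are not independent. Adopt the needle with reliably higher retention.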